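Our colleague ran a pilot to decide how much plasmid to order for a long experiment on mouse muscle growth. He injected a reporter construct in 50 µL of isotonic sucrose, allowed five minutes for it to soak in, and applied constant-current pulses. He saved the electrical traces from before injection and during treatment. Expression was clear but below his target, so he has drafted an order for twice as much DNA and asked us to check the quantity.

An order based on this pilot could mistake weak delivery for an insufficient dose. Sucrose boosts the field at constant current only while it holds conductance down. After a five-minute soak, living muscle has recovered, and the field is near baseline or possibly weaker. Clear expression does not rule this out, because late pulses still work much better than none.

He should first calculate G = I/V from both sets of traces. If G_baseline/G_pulse is about one or less, the carrier was giving no field advantage.

He should then repeat the original dose without the soak. That means using electrodes mounted on the needle, arming the stimulator in advance with about double the baseline voltage available, and pulsing within the bolus immediately after injection. The delay should be recorded and identical throughout, since just a minute may sacrifice half the signal.

The size of the benefit is not firmly established across setups. Separate muscles pulsed at zero, one and five minutes will show how conductance and expression behave in his hands. He can then test doses with immediate pulses and size the order accordingly.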